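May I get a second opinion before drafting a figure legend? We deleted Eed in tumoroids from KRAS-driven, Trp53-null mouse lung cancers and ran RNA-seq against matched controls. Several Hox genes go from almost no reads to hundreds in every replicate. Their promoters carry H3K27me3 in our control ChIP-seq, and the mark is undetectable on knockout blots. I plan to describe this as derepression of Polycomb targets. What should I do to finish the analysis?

The conventional reading treats Hox induction as the hallmark of Polycomb loss, and its weakness is that some knockouts leave repression partly intact. After Ezh2 deletion, lung tumoroids hold on to H3K27me3 at Hox promoters, possibly through EZH1. Those genes then stay off even though they rise in monolayers, and lineage genes such as Foxp2 respond instead.

You deleted Eed, however. PRC2 needs it whether the catalytic subunit is EZH1 or EZH2, so no working complex remains to maintain those sites. Your Hox reads also show substantial, reproducible expression. Your interpretation is sound, and you can proceed normally.

Run the knockout versus control comparison with your usual FDR cutoff. Intersect the upregulated genes with promoters marked in the control tumoroids, and test for enrichment against all genes analyzed. Plot normalized Hox counts for each replicate beside the H3K27me3 blot and control tracks. Some marked genes may remain off because they lack the necessary activators, which does not undermine the result. The legend can state that Eed deletion derepresses Polycomb targets, including these Hox genes.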